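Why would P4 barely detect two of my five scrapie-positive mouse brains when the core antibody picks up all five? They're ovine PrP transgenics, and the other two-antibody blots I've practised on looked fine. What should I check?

My best bet is that proteinase K has removed the P4 epitope in those two. P4 binds near the cleavage site, so a shorter fragment loses it but keeps the core epitope. That can be real, as with CH1641-like scrapie or BSE, or come from overdigestion.

Look at the core blot first. An unglycosylated band near 19 kDa, against 21 kDa in the other three, supports different cleavage. If it's the same size but faint, you probably just have too little PrPres for P4, so load more.

Then redigest all five with the same tissue concentration, buffer and PK batch, since pH and enzyme dose affect cleavage. Run duplicate gels with classical scrapie and BSE controls, adjusting loads to give equal core signals. If P4 recovers, it was technical. If the scrapie control is weak too, suspect the digest or antibody. 12B2 makes a useful cross-check.

If the two stay low and P4 weak, check their inoculum and mouse line, as some scrapie isolates give both patterns within one group of ovine transgenics. Don't call it BSE on this alone. Blot with SAF84, where an extra band near 14 kDa favours CH1641-like scrapie, while strong diglycosylated dominance without it warrants referral for BSE discrimination.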